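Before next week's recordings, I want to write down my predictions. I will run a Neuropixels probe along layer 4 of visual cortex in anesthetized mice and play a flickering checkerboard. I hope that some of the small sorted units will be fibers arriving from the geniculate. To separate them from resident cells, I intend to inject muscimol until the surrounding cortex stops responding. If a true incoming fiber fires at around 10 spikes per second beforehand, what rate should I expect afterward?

My first guess would be 10, since its spikes start in the thalamus. But a large cortical dose in this preparation takes away about 80% of axonal firing on average, so I should expect something nearer 2, with individual fibers varying. Not all labs get the same result, so I'll measure my own drop against baseline and a vehicle injection.

That rules out demanding a stable rate, which would put real axons in my cortical pile. I need to label by shape first, looking in each average waveform for a second peak longer than 1 ms across more than 10 Neuropixels 1.0 channels.

Then I need the neighbors for comparison. If they are nearly silent and my candidate still fires, whether slowly or at its old rate, it is a putative axon. If everything stops, or nothing does, I'll revisit dose and spread.

I also need access to the dorsal lateral geniculate. While the cortex is still suppressed, I'll inject 100 nL of 100 µM tetrodotoxin there and accept the candidates whose remaining firing almost vanishes.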